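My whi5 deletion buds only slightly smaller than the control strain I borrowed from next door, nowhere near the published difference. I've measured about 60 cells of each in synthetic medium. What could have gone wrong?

My first suspect is the borrowed control, which may not match your mutant. Backgrounds such as W303 and S288C differ in size, and auxotrophies can shift it too, so a naturally small control would hide much of the effect. Ask for its full genotype and compare your deletion with its own parent. Check ploidy as well, since a diploid mutant would look too large beside a haploid control. If the parent is unavailable, delete WHI5 in the borrowed strain and measure two or three independent transformants.

Next, consider which cells you measured. Whi5 matters most in daughters before their first bud, so including mothers dilutes the difference. Follow newborn daughters by time lapse, or stain with calcofluor and score cells with a tiny bud and no earlier scars. Sixty cells should reveal a large effect if they're the right cells. Also compare the same quantity as the paper, because a 30% drop in volume is only about 21% in area and 11% in diameter.

Growth conditions come third. Wild type cells get smaller on poor carbon sources and as cultures become dense, which can narrow the gap. Match the published medium and temperature, and keep both strains below about OD600 0.5 for at least six to eight generations before measuring.

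Finally, the deletion could be wrong, especially if it came from a collection or was only checked by drug resistance. Streak for single colonies and run PCR across both cassette junctions and within the WHI5 coding sequence, which should give no product in the mutant and a band in the control.

I'd check the genotypes and recalculate volumes today, run the PCR tomorrow, then measure daughters of a matched pair side by side on three separate days. If a verified pair still differs only slightly, request the published strains and run them alongside yours to see whether the background or your conditions explain it.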